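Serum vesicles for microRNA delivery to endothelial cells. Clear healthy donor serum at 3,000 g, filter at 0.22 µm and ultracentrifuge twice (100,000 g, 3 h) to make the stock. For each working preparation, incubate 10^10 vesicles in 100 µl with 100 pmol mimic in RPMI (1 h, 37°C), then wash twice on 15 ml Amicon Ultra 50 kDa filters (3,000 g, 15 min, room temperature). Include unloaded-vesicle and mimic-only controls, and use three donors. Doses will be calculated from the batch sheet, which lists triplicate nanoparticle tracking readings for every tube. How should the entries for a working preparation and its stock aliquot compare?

Nanoparticle tracking reports particle concentration and hydrodynamic diameter. A mimic duplex is about 14 kDa and only a few nanometres long, so free mimic is not counted, and its association with a vesicle roughly 100–150 nm across should make little measurable difference to size.

Could loading and washing rupture, aggregate or trap enough vesicles to alter what the cells receive? An hour at 37°C in isotonic medium is mild, with no electric pulse, sonication or transfection reagent to disrupt or fuse membranes. The filter pores are far smaller than the vesicles, and two short spins at 3,000 g are gentle beside the six hours at 100,000 g that the stock has already undergone. Some particles will stay on the membrane and plastic, but that mainly affects yield. Because each working tube is counted after washing, the loss is already reflected in the number used for dosing.

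Compare totals by multiplying concentration by volume, since a 15 ml filter usually returns more than the original 100 µl and dilution alone will lower the reading. Make the comparison within each donor, allowing roughly 10–20% scatter in counts.

The working preparation should show essentially the same modal diameter and size distribution as its stock aliquot, with a total count of the same order, usually somewhat below the 10^10 input. Unloaded vesicles should behave likewise. Calculate each dose from the working tube's own mean concentration.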